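A hasty reader of recordings from resting sensory neurons would dismiss a peptide that unhooks the sodium channel Nav1.8 from its anchor. Yet it lowers sodium conductance once the neurons are sensitized, probably because sensitization brings extra channels to the surface, where they need anchoring.

An antiplatelet drug risks similar dismissal in mouse stroke experiments. When a bare filament is withdrawn from an artery, most flow can return unaided, probably because little clot remains. A collagen-coated filament leaves a lasting deficit to treat. Both easy tests omit the burden that gives the treatment something to change.

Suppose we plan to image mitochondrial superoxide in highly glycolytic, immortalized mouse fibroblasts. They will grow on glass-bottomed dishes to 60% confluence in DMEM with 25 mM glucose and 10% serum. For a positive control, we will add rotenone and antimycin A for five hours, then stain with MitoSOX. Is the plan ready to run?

This plan also seeks an effect in a system under no other pressure, where spare capacity can absorb a disturbance.

| Part | Neurons | Stroke | Fibroblasts |
|---|---|---|---|
| Treatment | Peptide | Antiplatelet drug | Inhibitors |
| Easy condition | Rest | Bare filament | Ample glucose |
| Added burden | Sensitization | Collagen | Glucose withdrawal |

Glucose probably supplies ATP and the NADPH behind antioxidant defenses, so dim images could lead us to reject a working stain.

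In glycolytic cancer cells, hours of these inhibitors may barely raise MitoSOX, while combining them with glucose withdrawal can give a large rise that neither gives alone. Results vary among laboratories, and for imaged fibroblasts this is only a suspicion, so run a pilot first. Compare vehicle against 0.5 µM rotenone plus 100 µM antimycin, each with and without glucose. Rinse twice with warm PBS beforehand, use dialyzed serum, and retain glutamine and cystine. After 4–6 hours, stain, and adopt the condition that clearly brightens mitochondria in living cells.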